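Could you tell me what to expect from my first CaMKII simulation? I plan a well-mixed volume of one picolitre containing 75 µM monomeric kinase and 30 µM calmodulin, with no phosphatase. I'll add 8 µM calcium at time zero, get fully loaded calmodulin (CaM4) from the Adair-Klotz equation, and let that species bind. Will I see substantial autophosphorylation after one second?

Many people would ask about molecular noise, but a picolitre at those concentrations holds millions of each reactant.

I would look at where you join a settled-state formula to a short transient. Such a formula assumes there has been time to fill every site to its final level. When time and ligand are both short, it can promise far more completely filled molecules than ever form.

Your calmodulin offers 120 µM of sites to 8 µM calcium. Its N-lobe gains and loses ions quickly while its C-lobe fills slowly, which is probably why little becomes CaM4. You could therefore conclude that a small calcium signal activates the kinase efficiently when a fuller model says otherwise.

Expect something like 100 times the autophosphorylation given by lobe-resolved kinetics, possibly several hundred. That is a gap between models, without experimental validation. Allowing only CaM4 to bind lowers output severalfold, since calmodulin mostly binds first and finishes loading afterward, but that comes nowhere near cancelling the excess.

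Replace the formula with rate equations for zero, one or two ions on each lobe, free and kinase-bound, and conserve calcium throughout. Let paired subunits phosphorylate at about 1 per second with CaM4, and 10 to 20 times slower with one loaded lobe. Then plot free calcium and every state, checking that total CaM4 never passes 2 µM.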